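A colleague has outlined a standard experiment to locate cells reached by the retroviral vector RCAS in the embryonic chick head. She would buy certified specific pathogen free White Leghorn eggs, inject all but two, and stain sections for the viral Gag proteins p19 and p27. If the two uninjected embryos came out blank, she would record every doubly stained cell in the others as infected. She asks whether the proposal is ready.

It needs a flock screen first. Uninjected heads from some certified White Leghorn flocks carry p19 and p27 together, so double staining proves no more than single staining. Her two controls could also be negative while their flockmates are positive. She should stain serial sections from about eight uninjected embryos of the same age, with infected and secondary-only controls. A clean screen with working controls supports Gag for patterns repeated across embryos. If even one stains, she should find a flock that passes or validate another marker, such as anti-RSV A antiserum for a subgroup A vector.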